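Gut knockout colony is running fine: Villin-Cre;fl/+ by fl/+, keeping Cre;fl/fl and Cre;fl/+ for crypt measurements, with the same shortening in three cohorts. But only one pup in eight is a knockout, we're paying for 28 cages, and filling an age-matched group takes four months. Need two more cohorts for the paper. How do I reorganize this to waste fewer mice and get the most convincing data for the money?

Start keeping your Cre-negative fl/fl pups as controls and breeders. LoxP insertions can sometimes impair a gene body-wide, so your current comparison can't show that gut deletion causes the shortening. Unless already validated in gut, check a few now against age-matched wild-type or fl/+ mice for crypt depth and target protein. Cassette removal and normal qPCR aren't enough.

If they're normal, your interpretation holds. If partly affected, attribute only the extra shortening to gut deletion. If they match the knockouts, report a constitutive hypomorph, as a gut-specific claim would need a better allele or epithelial rescue.

Switch to Villin-Cre;fl/+ crossed with fl/fl. That doubles knockouts to one in four and supplies both fl/fl controls and Cre;fl/+ mice, which control for Cre and match your earlier cohorts. If knockouts are healthy and fertile, Cre;fl/fl by fl/fl gives one in two, but loses your Cre;fl/+ comparison group, so I'd use the first cross.

Set up six trios on the same day. Around ten litters of six or seven should give about 16 knockouts born within a few weeks, and a second round supplies your other cohort. Scale that to a power calculation from your existing data. Separate pregnant females as your facility requires, genotype before weaning, and retire the old breeders once the new ones deliver. You should settle at around 15 to 18 cages. New fl/fl breeders need to reach seven or eight weeks.

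Check breeders and pups for the deleted allele in ear DNA, because Villin-Cre can recombine in the germline. For the paper, cohouse genotypes, balance sexes, confirm epithelial deletion, and measure 20 to 30 well-oriented crypts per mouse, blinded and from the same segment. Analyze mouse averages, with cohort as a blocking factor.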